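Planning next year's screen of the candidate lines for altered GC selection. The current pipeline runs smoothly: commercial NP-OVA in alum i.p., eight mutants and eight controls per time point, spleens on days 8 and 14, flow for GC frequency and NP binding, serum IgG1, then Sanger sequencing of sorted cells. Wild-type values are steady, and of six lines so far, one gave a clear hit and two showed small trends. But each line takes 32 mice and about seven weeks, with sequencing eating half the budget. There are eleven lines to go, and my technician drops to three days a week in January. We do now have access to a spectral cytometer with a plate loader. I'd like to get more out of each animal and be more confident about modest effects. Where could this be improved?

I'd make sequencing a follow-up for hits and screen at day 14 only, with a day 8 bleed. That halves the mice, though you could miss transient early GC defects.

Add an NP2 versus NP25 IgG1 ELISA for affinity, and run one plate-based spectral panel covering NP and OVA binding, IgG1, light and dark zones, memory cells, plasma cells and Tfh cells. Freeze sorted GC pellets for later sequencing. Where backgrounds match, run two or three lines together with shared controls, including littermates from each.

Eight per group only reliably detects differences of about 1.5 standard deviations, so retest trends in 50:50 mixed marrow chimeras, where internal competition exposes modest B cell-intrinsic fitness effects. Start your two borderline lines before January, and check that the ELISA detects your known hit in stored serum.

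Check your hapten density, too. Around NP17 or above, NP binders crowd out OVA binders, which can hide altered competition between specificities, even in chimeras. For the borderline lines, compare day 8 NP to OVA binder ratios using roughly NP3 and NP9, first confirming in wild types that these give opposite dominance.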